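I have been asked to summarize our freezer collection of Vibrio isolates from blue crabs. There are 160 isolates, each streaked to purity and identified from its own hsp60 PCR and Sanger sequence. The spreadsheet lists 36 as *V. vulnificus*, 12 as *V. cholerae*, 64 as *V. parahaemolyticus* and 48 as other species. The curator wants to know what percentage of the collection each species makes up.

Each row in this sheet arose when someone purified a colony, sequenced its marker and recorded a name. That makes the isolate my unit of counting.

Does hsp60 need special handling? It would if DNA from a whole community had been amplified together and I were treating read shares as cell shares. Then I would expect *V. vulnificus* and *V. cholerae* to come out too high. Both carry the gene on each of their two chromosomes, which may contribute along with primer affinity.

But these cultures were amplified separately. An isolate that yields abundant product gets one row, and so does an isolate that yields just enough to identify. Neither gene copies nor amplification efficiency can add rows, so ordinary proportions are right.

I will divide each count by 160. That gives 22.5% *V. vulnificus*, 7.5% *V. cholerae*, 40% *V. parahaemolyticus* and 30% other species. I will label the column "percentage of isolates in the collection," put the counts beside it and send it to the curator.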